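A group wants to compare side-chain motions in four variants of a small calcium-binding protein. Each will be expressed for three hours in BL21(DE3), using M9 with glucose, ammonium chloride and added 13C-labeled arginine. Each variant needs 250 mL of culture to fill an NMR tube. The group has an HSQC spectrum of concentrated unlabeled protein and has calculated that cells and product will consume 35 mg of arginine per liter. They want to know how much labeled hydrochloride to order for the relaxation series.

Protein draws on imported arginine at rate U and newly synthesized arginine at rate B, so the labeled fraction is f = U/(U + B). A consumption budget assumes that feedback inhibition makes B negligible and that all the label reaches protein.

That prediction fails even with glucose and ammonium available. Empirically, f is sigmoidal in dose, low up to about 40 mg/L and above 0.85 at 80–120 mg/L. Diversion into polyamines is a possible but unproven explanation.

Relaxation peak heights scale with f, so the order must follow from the plateau concentration. At 100 mg/L, it is 4 × 0.25 L × 100 mg/L × 1.2 = 120 mg of hydrochloride. Add it at OD600 0.6, 30 minutes before induction.

Since laboratories disagree on the response, check the first variant. Natural-abundance methyl peaks give a mean labeled-to-reference height ratio, s, reflecting concentration and scans. Arginine Cδ–Hδ peaks also scale with enrichment over the natural 1.1%, so their ratio is R ≈ s × f/0.011. Rearranging gives f ≈ 0.011 × R/s, averaged over well-measured residues.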